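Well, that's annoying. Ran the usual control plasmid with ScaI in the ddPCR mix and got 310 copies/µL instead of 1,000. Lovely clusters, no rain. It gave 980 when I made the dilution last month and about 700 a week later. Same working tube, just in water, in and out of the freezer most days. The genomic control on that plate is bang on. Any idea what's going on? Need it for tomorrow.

Your working dilution has most likely faded. Dilute plasmid in water sticks to plastic and degrades with repeated thawing, which fits the steady decline. The good genomic control argues against a plate problem, and poor ScaI digestion would usually give some rain.

For tomorrow:

1. Thaw the concentrated stock completely, mix and spin down.
2. Make a fresh dilution in low-bind tubes, using 10 mM Tris, pH 8, with 0.1 mM EDTA and about 50 ng/µL of carrier, such as poly(A) or salmon sperm DNA. Keep each step to 1:100 or less. If you have no carrier, dilute just before setup.
3. Keep tomorrow's aliquot in the fridge and freeze the rest as single-use aliquots.
4. Run old and fresh dilutions in duplicate, today if possible or alongside tomorrow's samples.

If the fresh one reads near 1,000, bin the old tube. If it is also low, try another tube of ScaI and check the stock by fluorometry. Your genomic control can cover tomorrow's run if it carries the same target and your procedure allows it.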